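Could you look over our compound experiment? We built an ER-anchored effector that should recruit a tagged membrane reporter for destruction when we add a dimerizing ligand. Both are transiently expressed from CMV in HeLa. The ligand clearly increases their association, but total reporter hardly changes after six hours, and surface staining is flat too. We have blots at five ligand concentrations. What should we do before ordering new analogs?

Hold the order and lower reporter production. Your ligand already promotes binding, but a CMV-driven reporter may outrun the cell's downstream disposal capacity. Tighter binding would not fix that.

1. Put the reporter behind SFFV U3, leaving the effector as it is, and verify that expression drops.
2. In six-well plates, span 50 to 500 ng of reporter DNA per well, topping up with empty vector.
3. At each dose, divide the reporter's treated/untreated ratio by that of an unrelated protein sharing its tag and vector.
4. Choose the lowest dependable signal in the range where this value has stopped decreasing.
5. Now vary the effector, selecting a dose that gives a ligand response while preserving the untreated signal.
6. Run a pulse-chase. Surface staining can hold steady while much of the newly made reporter is destroyed.

The promoter advice rests on qualitative results from one effector and substrate family, with saturation inferred. Carry your CMV reporter alongside to see whether lowering expression really improves the response.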